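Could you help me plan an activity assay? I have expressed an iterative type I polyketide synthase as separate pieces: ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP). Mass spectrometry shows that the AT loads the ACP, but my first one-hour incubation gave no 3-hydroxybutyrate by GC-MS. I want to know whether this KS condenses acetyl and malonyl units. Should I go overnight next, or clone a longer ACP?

Before either, buy *E. coli* holo-ACP and assay it alongside yours. A detached carrier may load well yet fail with an active KS despite new boundaries or longer incubations, while a naturally free-standing carrier can succeed. Evidence for this is narrow, and many excised ACPs work, but checking is cheap.

Match holo concentrations, then confirm KS priming and loading of each carrier, including a no-AT control. Combine 100 µM carrier, 5 µM each of KS-AT and KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Leave 50 µL at room temperature for three hours. Hydrolyze in 0.35 M KOH (65 °C, 20 minutes), acidify, extract into ethyl acetate, dry and silylate. Run GC-MS with a standard and with no-KS, cerulenin and inactive-KS controls.

Product from the bacterial carrier alone shows that your KS works and points to your ACP. Should both fail, test the KR on each acetoacetyl-ACP and try the full-length enzyme, since your KS fragment may be responsible.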